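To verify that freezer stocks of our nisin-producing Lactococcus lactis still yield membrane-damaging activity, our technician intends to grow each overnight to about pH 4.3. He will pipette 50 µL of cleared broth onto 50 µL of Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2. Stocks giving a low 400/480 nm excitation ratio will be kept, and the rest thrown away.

The plan asks too much of the MES. Broth this acidic and rich in lactate can suppress the sensor's fluorescence until neither excitation peak remains, so stocks would be judged on an unreliable number. Correcting the broth to pH 6.2 with 1 M NaOH before mixing prevents this.

Have him measure 520 nm emission at three excitations: 400, 440 and 480 nm. The ratio stands only if the middle value is beneath the mean of its neighbors. When it isn't, he should hold on to the stock and retest its broth at pH 6.2.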